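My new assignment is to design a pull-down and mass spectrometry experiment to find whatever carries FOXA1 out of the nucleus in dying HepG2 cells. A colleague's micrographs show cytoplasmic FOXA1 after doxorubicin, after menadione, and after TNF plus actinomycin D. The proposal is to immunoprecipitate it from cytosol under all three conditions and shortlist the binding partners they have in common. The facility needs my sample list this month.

That shortlist could discard the real carrier. If one treatment spills nuclear proteins indiscriminately, FOXA1 needs no carrier there, and requiring overlap could remove a partner that matters elsewhere.

Before booking, I will image its paralog FOXA2 alongside it under all three treatments, at matched times before rupture. For each protein, I will check whether the background-corrected proportion outside the nucleus rises beyond untreated variation. Treatments that move FOXA1 alone go on my list, to be analyzed individually. Those that move both have not shown FOXA1-specific release, so they will not filter my candidates.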